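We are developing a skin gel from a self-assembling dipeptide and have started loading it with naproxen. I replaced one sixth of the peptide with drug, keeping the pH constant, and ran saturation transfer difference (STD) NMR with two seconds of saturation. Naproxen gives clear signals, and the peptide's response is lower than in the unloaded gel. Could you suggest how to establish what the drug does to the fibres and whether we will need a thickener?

A quick report would say that naproxen pushes peptide off the fibres, and you might then thicken a gel that has already stiffened. Fibres have no set quota of sites. A bulky drug can join them while still exchanging, and peptide STD can decline through either slower release or a larger dissolved pool. The first three steps matter most.

1. Make a drug-free control at the loaded gel's peptide concentration, since your substitution also diluted the peptide.

2. Wait for stable intensities, then quantify both compounds by fully relaxed proton NMR against a coaxial standard. Calculate each solid fraction as 1 − visible concentration/total concentration.

3. Run carbon-13 cross-polarisation magic angle spinning (CP/MAS) to detect rigid drug. Keep samples wet, because drying precipitates solutes. Broad naproxen peaks suggest disordered incorporation. Sharp peaks matching pure drug, with extra powder diffraction reflections, indicate separate crystals.

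4. Repeat STD over 0.25–6 seconds, irradiating only the network, perhaps at 0 ppm against 40 ppm. Calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities. Fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k to reduce relaxation and rebinding bias.

5. Read everything together. Drug STD with broad CP/MAS peaks supports co-assembly, and additional solid peptide makes stiffening plausible. Weak STD without those peaks suggests surface contact, possibly leaving stiffness unaltered. With neither, the drug is probably dissolved. If dissolved peptide rises, expect softening and follow gelation kinetics for hindered assembly.

6. Measure proton T₁ while warming. Incorporated, exchanging drug should track the peptide, with similar values across its protons that diverge on melting. Strong negative drug–peptide nuclear Overhauser effects also support association.

7. Decide on thickener by rheology, treating differences around 10% in modulus or STD as possible noise.

This approach comes from a single crystalline gelator, so your peptide may differ. STD will also overlook drug that exchanges too slowly.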